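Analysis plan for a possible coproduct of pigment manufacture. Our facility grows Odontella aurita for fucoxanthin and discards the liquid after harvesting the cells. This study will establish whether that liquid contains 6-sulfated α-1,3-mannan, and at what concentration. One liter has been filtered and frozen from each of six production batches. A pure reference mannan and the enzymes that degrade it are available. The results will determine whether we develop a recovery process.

The essential step is chromatographic enrichment before any enzyme is added. Ultrafiltration or dialysis alone keeps other polymers with the mannan and can abolish digestion. Neither fresh enzymes nor agreement between batches would make such a negative credible.

1. We will load pilot medium onto an anion exchanger, collect NaCl steps from 0.5 to 2.5 M, and locate mannose-rich material by acid hydrolysis. Unless this suggests other cuts, each 200 mL sample will be washed with 1.35 M, eluted with 2.5 M and desalted.

2. Eluates will receive endo-sulfatase, endo-mannanase and GH92 mannosidase, each in excess at 0.01–0.1 mg/mL. The buffer will be 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts to provide calcium. Parallel tubes will receive heat-inactivated enzymes.

3. Products will be measured as reducing sugar with PAHBAH. Digestion gives chiefly mannose-6-sulfate, so any measurement of free mannose will require an additional exo-acting mannose-6-sulfate sulfatase. Fluorophore-assisted electrophoresis should confirm a ladder after the first two enzymes and the sulfated monomer after GH92.

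4. Control-subtracted signals will be converted to mass using digested reference mannan. A known amount will also pass through the column to establish recovery, which we expect to be roughly 80%. We will calculate concentration = eluate mannan mass / (fractional recovery × medium volume). Preparative yield will not be substituted, since it can understate the content severalfold.

5. For each negative, equal spikes of reference mannan will be digested in eluate and in buffer. A smaller increase in the eluate will trigger further purification.

We will report "not detected" only for purified samples with a suitable readout and good spike recovery. All other negatives will be inconclusive and retested. Differently structured mannans are not excluded. The case for purification is qualitative, and quantification is established for just one species, so our recovery and spike checks must validate it for Odontella.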